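Anyone imaging fluorescent myelin would naturally assume that a microscope which shows healthy sheaths will show damaged ones. Yet degenerating sheaths develop thin, dim stretches that confocal imaging can render as gaps, probably because they are too faint to detect. When injury weakens a signal, things that remain get recorded as missing.

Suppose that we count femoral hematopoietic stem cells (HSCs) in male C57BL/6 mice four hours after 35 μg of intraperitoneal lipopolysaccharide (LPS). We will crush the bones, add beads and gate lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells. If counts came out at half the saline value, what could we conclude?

This gate also trusts a signal to be as bright after an insult as before, so dimming would read as disappearance. The HSC is our sheath, CD201 its fluorescence, and the gate boundary our detection limit. LPS strongly lowers CD201 by four hours, so we could not conclude that any cells were lost. Because the protein itself declines, the fix is a different gate rather than a better detector.

1. Count live, single, lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells per femur in both groups. On limited evidence, this population is stable at this time, dose and strain.
2. Report CD201 separately within it, using a fluorescence-minus-one boundary.
3. Read an unchanged total with a shift from CD201⁺ to CD201⁻ as altered phenotype.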